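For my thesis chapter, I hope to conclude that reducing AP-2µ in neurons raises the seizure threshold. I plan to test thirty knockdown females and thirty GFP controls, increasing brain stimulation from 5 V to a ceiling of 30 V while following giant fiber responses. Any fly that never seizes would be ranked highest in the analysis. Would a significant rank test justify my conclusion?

It would not, because that ranking probably overstates the thresholds. These knockdowns rarely seize on my planned ladder, yet most seize on just 20, 25 and 30 V. They appear more resistant than controls only with the low start.

I need both ladders running side by side, with separate flies from each genotype assigned at random. My main measure will be the share seizing by 30 V, which fixed thresholds would leave unchanged. If starting high increases it, I'll drop the ranking and write that susceptibility depends on the schedule.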